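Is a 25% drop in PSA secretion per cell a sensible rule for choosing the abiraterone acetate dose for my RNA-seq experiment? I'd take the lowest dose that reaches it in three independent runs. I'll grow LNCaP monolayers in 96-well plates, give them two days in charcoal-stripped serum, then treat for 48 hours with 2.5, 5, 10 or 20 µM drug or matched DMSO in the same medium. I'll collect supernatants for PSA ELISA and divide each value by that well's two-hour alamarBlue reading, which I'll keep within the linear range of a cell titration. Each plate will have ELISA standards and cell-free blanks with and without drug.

Matched DMSO covers the solvent, and ELISA standards cover plate variation. Charcoal stripping lowers androgen and therefore basal PSA, which narrows the available response, but treated and control wells share that medium and the standards will show whether readings are quantifiable. Abiraterone can also act on the androgen receptor and on steroid enzymes other than CYP17A1, so a PSA fall would not identify the mechanism. That does not prevent it from guiding dose selection.

The denominator is more troublesome. alamarBlue measures resazurin reduction, which depends on both cell number and each cell's reducing activity. Androgen signalling regulates LNCaP metabolism, and a lipophilic steroidal drug at up to 20 µM could also affect mitochondria and cellular reductases. The treatment could therefore change the signal per cell. Cell-free blanks exclude direct chemistry between drug and dye, but cannot show an effect that requires living cells. A titration of untreated cells establishes linearity without showing that treated cells lie on the same line.

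A modest shift would matter at this threshold. If PSA per cell really fell by 30% while resazurin reduction per cell fell by 15%, you would calculate only an 18% drop and move to a higher dose, possibly filling the RNA-seq with stress responses. Increased reduction per cell would instead let an inadequate dose pass. I cannot say that either will happen, but three independent runs would reproduce such a bias instead of exposing it.

Keep the 25% rule as a practical cutoff, but divide PSA by a direct cell count. After collecting the supernatant, add Hoechst to the same wells and image the nuclei without washing, since LNCaP cells detach easily, particularly in stripped serum. This replaces the alamarBlue step and needs no separate validation experiment. Then take the lowest dose that reduces PSA per counted cell by at least 25% in all three runs.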